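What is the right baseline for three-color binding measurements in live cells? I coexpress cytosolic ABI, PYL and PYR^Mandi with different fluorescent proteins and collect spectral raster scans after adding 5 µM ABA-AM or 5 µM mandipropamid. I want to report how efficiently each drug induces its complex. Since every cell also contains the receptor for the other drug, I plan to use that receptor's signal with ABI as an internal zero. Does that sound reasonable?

**Best answer:** In data like these, the PYR^Mandi–ABI signal after 5 µM ABA-AM can contain real binding. The engineered receptor keeps a weak response to its parent's ligand, and having PYL in the cell does not abolish it. The reverse pairing, PYL with mandipropamid, gives no detectable binding. Your internal zero would hide this one-way cross-talk and understate the intended ABA-AM response.

Use this procedure instead.

1. Record unlinked fluorophores and tandem fusions on every imaging day. These define your scale.
2. Retain cells in which the three intensities differ by no more than threefold.
3. Analyze both receptor–ABI pairs under both drugs by raster spectral image correlation spectroscopy. Compute R = max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
4. Fit each cross-correlation with a diffusion model. A weak interaction yields meaningful parameters. Enter zero when noise prevents meaningful convergence.
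5. Report efficiency as (R − R_unlinked)/(R_tandem − R_unlinked).
6. Most importantly, repeat with less ABA-AM, since no baseline correction removes unwanted complexes from the cell. Around 200 nM, the leak should drop under 10% while PYL still responds within about ten minutes.
7. Settle on a dose by weighing the leak against intended binding. At a matched submicromolar dose, ABA-AM may be only about half as effective as mandipropamid.
8. Validate it by tethering the receptors to separate structures and scoring ABI colocalization with both, before and after dosing. For a sequential test, use 200 nM ABA-AM, then 20 µM of the antagonist PANMe, then 200 nM mandipropamid.

The dose guidance has a narrow basis in COS-7 cells, and residual ABA affinity in the mutated pocket is a likely but untested explanation. Run your high and low doses with the same three-color setup so that you can compare them directly.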